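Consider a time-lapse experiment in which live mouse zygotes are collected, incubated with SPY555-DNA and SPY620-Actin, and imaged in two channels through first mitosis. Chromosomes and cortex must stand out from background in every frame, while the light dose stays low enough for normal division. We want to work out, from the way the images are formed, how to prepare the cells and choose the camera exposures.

These zygotes will meet the dye while still inside the zona pellucida. That matters because labeling with this mix is reportedly much stronger when the zona is first removed with acid Tyrode's solution.

At fixed illumination and below saturation, a structure's recorded intensity is approximately I = B + kLt. Here B is background, L is the amount of fluorescing label, t is exposure time and k describes the instrument. Raising t adds light dose, so raising L is attractive. With k and t held constant, the gain from removal in each channel is

G = (I − B) for stripped zygotes / (I − B) for intact zygotes.

There is no dependable figure for G, and it may exceed one for only one dye, so measure it.

1. Split siblings into two groups of about 10, which keeps their source the same.
2. Treat one group briefly with acid Tyrode's and rinse promptly in KSOM.
3. Stain both in parallel in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in 5% CO2. Omitting oil here is said to give more consistent labeling.
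4. Wash into KSOM holding each dye at 1:1,500, and add mineral oil.
5. Choose the shared exposure on the brighter group, because saturation would understate the difference.
6. Image at the same cell-cycle stage, since condensation changes local intensity, and calculate G from the group means.
7. Follow mitotic timing and cleavage alongside unstained intact and stripped controls, which separate effects of removal from those of dye or light.

The equation also shows why old settings may fail. An exposure chosen on intact zygotes now yields G times the signal, which could exceed the camera's range.

If G is clearly above one, division is unimpaired and you need the signal, adopt removal and set t afresh on zona-free zygotes. If not, leave the zona on.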